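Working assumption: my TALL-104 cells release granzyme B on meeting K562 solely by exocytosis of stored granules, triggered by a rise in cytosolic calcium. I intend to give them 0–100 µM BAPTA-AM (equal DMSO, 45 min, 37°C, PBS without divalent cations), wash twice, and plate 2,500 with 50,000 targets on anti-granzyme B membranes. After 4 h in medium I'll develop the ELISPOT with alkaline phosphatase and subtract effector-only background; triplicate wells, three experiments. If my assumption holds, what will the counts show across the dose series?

A spot forms wherever one cell deposits enough granzyme B to cross the counting threshold, so you are counting secreting cells and only indirectly measuring how much each releases. K562 is not an appreciable source, and your subtraction handles spontaneous release, provided the effector-only wells are matched for BAPTA-AM dose.

Dead effectors would also give fewer target-induced spots, even if calcium played no part. To mimic near-complete inhibition, though, loading would have to kill or disable most of them within the first hour or two, when much of the release occurs. A 45-minute exposure followed by washing is unlikely to do that. Some injury at 100 µM is plausible, but it would hardly explain a decline beginning at much lower doses. Cells leaking their stored granzyme would also tend to raise the effector-only background. A dye-exclusion count after loading and at four hours will show the size of any loss.

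The opposite worry is that calcium from the medium overwhelms the chelator and hides the dependence. However, de-esterified BAPTA is trapped and can accumulate well above its bath concentration, blunting the calcium rise on target contact. Lightly loaded cells may eventually overcome that buffering and still make a spot, which should shift the curve towards higher doses without flattening it. If release did not need calcium, viable cells would give roughly constant counts throughout.

If your assumption holds, expect background-subtracted counts to be highest with DMSO alone and to fall as BAPTA-AM increases, approaching zero at the upper doses. Intermediate doses should give fewer and probably smaller or fainter spots. As a rough estimate, most of the fall will occur between a few and a few tens of micromolar, although the midpoint depends on loading efficiency.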